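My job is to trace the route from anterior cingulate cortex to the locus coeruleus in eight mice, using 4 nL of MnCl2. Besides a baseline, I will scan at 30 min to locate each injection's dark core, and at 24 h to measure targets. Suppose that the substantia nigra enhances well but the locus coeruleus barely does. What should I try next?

A misplaced needle would be everyone's first guess, but the 30 min images will let me exclude those animals.

The weak point is nearly a day without observation after one dose. Anything that arrives quickly and is then cleared can come and go in that gap. Blood markers of heart injury can do this in dosed mice, returning to normal before illness appears, probably because leakage subsides while clearance continues.

Here I might call a faded signal a slow one, and wait even longer. But at about 5 mm/h, the optic nerve rate, manganese covers 8 mm in under two hours, so distance says little. The locus coeruleus enhances by 6 h and then declines, probably as the source drains, while the nearer nigra and globus pallidus keep rising, possibly through relays. I will add a 6 h scan at the same dose, reference it to 30 min, and inspect the adjacent ventricle for spillover before crediting axons.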